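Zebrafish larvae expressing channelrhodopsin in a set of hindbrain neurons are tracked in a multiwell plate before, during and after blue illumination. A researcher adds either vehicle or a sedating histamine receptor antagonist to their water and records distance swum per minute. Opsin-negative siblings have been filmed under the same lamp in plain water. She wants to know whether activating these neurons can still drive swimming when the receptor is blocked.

Let Δ be illuminated minus baseline swimming. Siblings respond only to light, so their mean Δ is L. Opsin larvae add a specific effect, giving L + S.

Treatment can alter both terms. Subtracting untreated siblings from drugged opsin larvae therefore leaves S(drug) + L(drug) − L(untreated), which can be positive despite complete blockade.

To cancel L, run siblings under each treatment with matching light:

S(drug) = mean Δ(drugged opsin larvae) − mean Δ(drugged siblings).

Claim persistence only if its confidence interval lies above zero. Evidence for this artefact comes from one mouse setup, so measure L in your fish.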